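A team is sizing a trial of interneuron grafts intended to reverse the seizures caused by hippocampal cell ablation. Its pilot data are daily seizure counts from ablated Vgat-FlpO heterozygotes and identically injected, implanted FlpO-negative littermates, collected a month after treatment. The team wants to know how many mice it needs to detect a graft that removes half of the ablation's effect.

Write the noncarrier rate as S and the ablated rate as S + G + A, where G reflects genotype and A ablation. Subtraction yields G + A. Operated carriers can seize without ablation, so G could dominate, though evidence is limited.

Randomize carriers to ablation or control, recording at least a week beforehand. With shared drift D, their changes are A + D and D, whose difference isolates A.

Power the trial for A/2. Sample size scales as 1/A², so overestimating A twofold leaves roughly a quarter of the mice needed.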